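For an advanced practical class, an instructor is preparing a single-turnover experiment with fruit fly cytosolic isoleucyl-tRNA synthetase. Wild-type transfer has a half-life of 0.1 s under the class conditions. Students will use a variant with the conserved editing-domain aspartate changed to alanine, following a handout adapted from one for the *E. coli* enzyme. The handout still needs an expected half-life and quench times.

**1. What half-life should the instructor allow for?**

Allow 0.1 to 0.5 s. This substitution can slow synthesis despite lying far from the synthetic site.

**2. Doesn't unchanged transfer in the *E. coli* mutant settle the matter?**

No. Orthologues differ, and too few have been examined to predict the fly enzyme's behaviour.

**3. How should the times be chosen?**

Divide product at 0.3 s by product at 4 s, both corrected for background, to obtain f. Then k = −ln(1 − f)/(0.3 s). Have students sample from 0.25 to 4 mutant half-lives, each lasting 0.693/k.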